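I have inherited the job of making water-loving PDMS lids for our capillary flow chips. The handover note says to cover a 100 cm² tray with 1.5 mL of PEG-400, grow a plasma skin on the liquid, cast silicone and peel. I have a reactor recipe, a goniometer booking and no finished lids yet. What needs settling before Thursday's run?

My instinct is that any unbroken puddle will do, since plasma only touches the top. But this puddle would be 150 μm deep, and the skin must carry silicone. Its wrinkles dip just 20–50 μm and probably need the tray beneath them. I would most likely peel off bare PDMS. I need 20–30 μm.

I will activate the tray with Ar/O2, weigh it, flood it with 10 g of PEG and drain it under vacuum, facing down at about 35°, for an hour initially. Then I will reweigh. With m in grams, depth in micrometres is 10,000 × m/(1.123 × 100), so I want 0.22–0.34 g, remembering that wet walls exaggerate the depth. If it is heavy, it drains longer.

Only then will I run argon, 200 nm of ethylene plasma polymer and argon again, casting if the skin is closed and matte. The window is not established for trays like mine, so I will test several spots on each rinsed lid. Readings near 115° will send me back to depth first.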